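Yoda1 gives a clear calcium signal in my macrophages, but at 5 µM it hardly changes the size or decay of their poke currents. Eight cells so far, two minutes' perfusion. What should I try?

I'd look for a threshold shift first. Calcium imaging integrates tiny, sustained currents, so 5 µM can give a clear signal while barely changing a strong poke response.

Try 10 to 20 µM, freshly diluted, applied locally for three to five minutes against matched DMSO. Yoda1 precipitates and sticks to tubing, so check that your rig's outflow still triggers calcium. Yoda2 is a more soluble alternative. At −80 mV, use 0.5 µm increments and 300 ms pokes, comparing threshold, late current and holding current.

If nothing shifts, run PIEZO1-transfected cells alongside. No effect there points to delivery, while an effect only there calls for Piezo1 knockdown to check what carries your macrophage current.

Your best fallback is cell-attached pressure steps with Yoda1 in the pipette, looking for half-activation at lower suction. Poking can understate slowed inactivation, probably because force fades under the probe. This may not hold in macrophages, so check whether Yoda1 slows decay under suction.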